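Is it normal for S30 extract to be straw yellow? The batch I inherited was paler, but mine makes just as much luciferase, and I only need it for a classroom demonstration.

Yes, straw yellow is a normal color for S30 extract. It comes mostly from the cells' own flavins and flavoproteins, sometimes with a little carryover from the growth medium. The shade varies with the strain, the culture and how concentrated the extract is, so a paler batch is no better or worse. Since yours makes just as much luciferase, it has passed the test that matters, and you can use it as it is.

For the demonstration, keep it at -80°C in single-use aliquots, carry it over on dry ice, and thaw it on ice just before use. Repeated freezing and thawing is the easiest way to spoil a good batch. If you're making firefly luciferase, run the reactions at room temperature to 30°C, because the enzyme loses activity quickly at 37°C.

Try it once in the actual room beforehand, as a signal that looks huge on a luminometer can be faint by eye. Get the room as dark as you can, give the students a few minutes for their eyes to adjust, and add the substrate at the last moment, with a no-DNA tube alongside for comparison. A phone camera in night mode helps with a weak glow, and a reaction made the day before and kept frozen is a handy backup if the live one runs slowly.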